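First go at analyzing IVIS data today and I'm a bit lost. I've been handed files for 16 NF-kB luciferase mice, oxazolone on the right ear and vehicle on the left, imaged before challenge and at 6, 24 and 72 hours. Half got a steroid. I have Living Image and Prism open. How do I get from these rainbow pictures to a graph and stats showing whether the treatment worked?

You'll draw a region around each ear, export its light output, and compare the two groups over time. The colors are only a display, so changing the color scale won't change your measurements.

In Living Image, load the files as a group and switch the units from counts to radiance, which corrects for different exposure settings. Watch for saturation warnings, since those images underestimate the signal. Under ROI Tools, draw a circle covering one ear with as little head as possible, then copy it to every ear at every time, moving it without resizing. Check which side is the mouse's right, and stay blind to treatment if you can. Click Measure ROIs and export total flux in photons per second.

In a spreadsheet, list mouse, treatment, time, right flux and left flux, then divide right by left so each mouse is its own control. Baseline ratios should be near 1. Look at the left ears separately too, because a steroid can lower their signal and distort the ratio. If it has, analyze right ear flux instead. Take the log10 of your values, as brighter signals vary more.

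In Prism, make a Grouped table with four time rows, two treatment columns and eight replicate subcolumns, keeping each mouse in the same subcolumn throughout. Run a two-way repeated measures ANOVA with matched values stacked in subcolumns and the Geisser-Greenhouse correction, or a mixed-effects model if values are missing. Request Šídák comparisons between groups at each time. Your n is eight mice per group.

Plot the means with 95% confidence intervals and individual points. If the steroid worked, controls should rise, probably most clearly at 24 hours, while treated mice stay flatter. The time by treatment interaction tests this, and the comparisons tell you when they differ. A gap of 0.3 log units is about twofold. For the figure, put representative images on one shared color scale.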